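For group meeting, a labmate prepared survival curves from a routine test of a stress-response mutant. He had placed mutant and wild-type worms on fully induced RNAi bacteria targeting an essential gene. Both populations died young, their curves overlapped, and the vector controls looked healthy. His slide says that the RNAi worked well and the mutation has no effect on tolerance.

The slide's second claim is premature, because damage beyond rescue kills worms regardless of their defenses. He should reduce IPTG in both cultures and plates, starting near 0.25 mM and adjusting until wild type keeps roughly 80–85% of its control lifespan. No optimum is established, so the worms' response must guide him. He should then repeat the comparison, preferably at two doses, with matched vector controls and a check for equal knockdown. A larger proportional loss in the mutant, backed by a log-rank test, would show sensitivity that full induction had masked.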